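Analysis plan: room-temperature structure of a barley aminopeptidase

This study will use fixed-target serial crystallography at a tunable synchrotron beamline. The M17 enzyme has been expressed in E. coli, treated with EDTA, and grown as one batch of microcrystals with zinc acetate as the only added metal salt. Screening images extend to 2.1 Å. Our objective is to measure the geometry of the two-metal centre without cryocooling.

Element assignment will precede final refinement. Host manganese can occupy both sites after this preparation, although its frequency is not established. A zinc model could still refine acceptably and coincide with strong anomalous peaks near 1 Å.

We will wash crystals in metal-free liquor and measure fluorescence, including the manganese (5.90 keV) and zinc (8.64 keV) lines. Diffraction will be recorded at 0.98 and 1.305 Å, spanning zinc's 1.283 Å edge. Because each crystal is exposed once, we will alternate wavelengths between chips loaded from the same batch.

Friedel mates will remain separate, and both anomalous difference maps will share model phases and a resolution limit. The primary measure will be each site's long-to-short wavelength peak ratio, calibrated against visible sulfurs. A ratio near 0.2 will support zinc. One near 1.6 will support manganese only if fluorescence agrees, since iron, cobalt, nickel, and copper respond similarly. Intermediate values will flag possible mixtures.

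Scattering factors and restraints will follow the assignment. If the signal is inadequate, we will seek elemental analysis and label the metals provisional.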